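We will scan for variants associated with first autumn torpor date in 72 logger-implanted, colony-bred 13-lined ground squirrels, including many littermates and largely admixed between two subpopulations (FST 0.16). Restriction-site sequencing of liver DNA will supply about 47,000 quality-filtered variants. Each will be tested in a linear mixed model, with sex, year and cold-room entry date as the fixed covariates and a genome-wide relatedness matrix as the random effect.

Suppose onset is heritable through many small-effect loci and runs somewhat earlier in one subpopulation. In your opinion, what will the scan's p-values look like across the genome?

The main question is whether ancestry and littermates will inflate the statistics. In ordinary regression they would, because any allele commoner in the earlier subpopulation would track onset. Your relatedness matrix, however, captures both family resemblance and the ancestry axis, and 47,000 variants are ample to estimate them. Substantial inflation would require an ancestry effect much larger than that covariance can absorb, or many exceptionally differentiated markers. A modest onset difference, FST of 0.16 and extensive admixture make that unlikely. Shared litter environment is also largely absorbed for testing purposes, although it could inflate a heritability estimate.

The laboratory steps deserve a thought too. Restriction enzymes miss alleles with altered cut sites, and library batches can differ in coverage. After filtering, these errors should mostly cost power or affect isolated markers. They would need to track onset independently of year and relatedness to shift the whole distribution. Liver provides ordinary germline genotypes, logger surgery is common to all animals, and the cold room's direct influence on torpor is addressed by your entry-date covariate.

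Polygenicity itself will add little visible signal. With 72 animals, a Bonferroni threshold near one in a million requires a variant to explain roughly 30% of the remaining variance, far beyond the small effects you propose. Including each tested marker in the matrix may make the tests slightly conservative.

I expect approximately uniform p-values, a QQ plot close to the diagonal and a genomic inflation factor near 1. Roughly 2,350 variants should fall below 0.05 and about 47 below 0.001, clustered by linkage, with the smallest around 0.0001 to 0.00001. Probably none will reach genome-wide significance, which is entirely compatible with a heritable trait.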